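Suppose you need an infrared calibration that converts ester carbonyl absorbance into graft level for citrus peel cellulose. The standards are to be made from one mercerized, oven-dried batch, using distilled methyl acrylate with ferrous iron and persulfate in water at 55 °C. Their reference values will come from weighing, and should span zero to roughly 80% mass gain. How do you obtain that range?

Most people would put dry powder straight into the reaction, vary the monomer, and reach for nitrogen if the gains were small. Consider what the calibration needs, though.

Each reference value is G = 100 × (final dry mass − initial dry mass)/initial dry mass, measured after water washing and 72 h of Soxhlet extraction with acetone. Used directly, this cellulose gains around 2%, or 10 mg on 0.5 g. A weighing error of 2 mg is then a fifth of the signal, and a line through such standards says little about high graft levels.

After a day of stirring in water, the same fiber gains upward of 80%, or 400 mg, so that error shrinks to half a percent of the signal. The range therefore depends on the soak. With soaked fiber under a condenser, neither removing air nor reducing iron extends it.

So stir each 0.5 g portion in 100 mL of room-temperature water for 24 h. Graft in that suspension for 120 min with equimolar salts and 0.24 mol/L monomer, then blend the extracted product with ungrafted fiber to make the intermediate standards.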